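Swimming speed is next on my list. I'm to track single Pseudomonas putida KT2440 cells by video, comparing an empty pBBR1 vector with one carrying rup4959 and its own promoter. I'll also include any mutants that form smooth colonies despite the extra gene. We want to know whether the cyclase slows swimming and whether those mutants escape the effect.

Thousands of tracks from one clone still test just one clone. If its rup4959 is broken, I could report that the cyclase has no effect on speed, or that a mutation bypasses it, when no extra activity was there. Changing one codon can disable the gene and abolish crinkling, so smoothness doesn't establish a chromosomal cause either.

Electroporation would be quickest, but some of these constructs have reportedly been recovered rearranged from P. putida by that route, and not by conjugation. I'll check that my vectors are mobilizable and filter-mate both overnight at 30°C, using an E. coli donor and the pRK600 helper. Selection will be 100 µg/mL nitrofurantoin plus the vector's antibiotic.

I'll sequence plasmid from the clones to be filmed. Smooth mutants also need curing by unselected growth, with loss confirmed by drug sensitivity and extraction, followed by a fresh mating. I'll inspect 50 streaks apiece on selective LB after 48 hours at 30°C to catch mixed outcomes. Then I'll film the empty-vector control, the crinkly parent and the reproducibly smooth mutants with intact plasmids.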